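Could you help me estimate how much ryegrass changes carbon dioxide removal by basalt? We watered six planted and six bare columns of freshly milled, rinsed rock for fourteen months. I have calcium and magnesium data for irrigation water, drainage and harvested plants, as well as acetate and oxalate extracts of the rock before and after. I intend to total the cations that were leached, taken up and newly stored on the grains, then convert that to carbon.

Leave the storage term out of that total. Even rinsed, fresh basalt can be more extractable than weathered basalt, so after minus before may be negative and cancel dissolution that really happened.

For each column, calculate drainage export minus irrigation inputs plus plant uptake. Start your carbon accounting from this minimum cation release, remembering that release alone does not establish removal. Obtain the ryegrass effect by comparing planted columns with the equally leached bare ones. Tabulate initial and final extractable pools separately, and treat their planted-minus-bare difference as a relative effect only.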